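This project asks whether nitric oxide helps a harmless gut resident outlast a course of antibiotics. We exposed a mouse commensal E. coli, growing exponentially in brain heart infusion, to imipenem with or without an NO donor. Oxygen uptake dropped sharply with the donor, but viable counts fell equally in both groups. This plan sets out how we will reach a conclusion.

We will withhold a negative verdict until the same donor dose has been tested on cells grown and challenged in minimal salts with 0.4% glucose. Low oxygen uptake does not establish energy loss, because rich infusion may sustain the proton motive force that killing appears to need. In each medium, a nonlethal uncoupler dose will provide the positive control for protection, and DiSC3(5) fluorescence will measure depolarization against untreated and depolarized references. Evidence from other strains is sparse, so we will report survival, growth and potential separately for each medium.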